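When several claimants depend on something scarce, strengthening one can make another seem to fail.

In peptide identification, each mass spectrum is awarded to the best-scoring sequence in a database. Keeping doubtful predicted sequences seems a way to miss nothing. Yet wrong variants of the same mass can win spectra from true peptides, so correct identifications fall.

Some rapid test strips use one antibody both to label a target and to catch it at the test line. Adding more labelled antibody can fade the line, probably because it fills the sites needed for capture. In both cases, a step meant to increase the yield feeds a competitor.

**Exercise**

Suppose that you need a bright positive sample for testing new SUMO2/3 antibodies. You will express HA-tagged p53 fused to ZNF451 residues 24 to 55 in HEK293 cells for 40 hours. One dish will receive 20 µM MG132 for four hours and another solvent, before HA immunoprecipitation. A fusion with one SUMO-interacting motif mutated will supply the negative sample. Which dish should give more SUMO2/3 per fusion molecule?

**Solution**

The drug preserves many proteins that use the same modifier, and their gain can be the target's loss. Free SUMO2/3 corresponds to the spectra or capture sites, accumulating conjugates to the false sequences or surplus antibody, and the fusion to the displaced claimant. The solvent dish may well be brighter. Relying on the treated one could make a usable antibody look insensitive.

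Proteasome inhibition can reduce this module's SUMO2/3 conjugation, probably by exhausting free SUMO, so prepare the positive sample without MG132. The effect is not seen consistently between laboratories. Check both dishes with an established antibody, dividing SUMO2/3 signal by HA signal. For the negative sample, mutate both SUMO-interacting motifs, since a single mutant can still drive modification in cells.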